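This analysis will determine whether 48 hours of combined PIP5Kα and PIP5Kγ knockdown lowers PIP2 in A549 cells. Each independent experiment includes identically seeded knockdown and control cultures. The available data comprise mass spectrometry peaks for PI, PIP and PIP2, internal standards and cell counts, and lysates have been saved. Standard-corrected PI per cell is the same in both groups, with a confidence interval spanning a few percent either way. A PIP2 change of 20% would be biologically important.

The primary outcome will be PIP2/PI. Ratios to PI mislead when treatment changes PI per cell, as prolonged knockdown of these kinases sometimes does even in viable cultures. Here PI per cell has been measured under the very conditions being compared, and its interval is far too narrow to hide or create a 20% effect. The usual normalization is therefore appropriate, and it generally gives better precision than counts or protein.

1. We will confirm depletion of both target proteins by blotting the saved lysates.

2. We will divide each lipid's peak area by that of its internal standard to correct for recovery.

3. We will divide corrected PIP2 and PIP by corrected PI from the same extract to account for cell input. Technical replicates will be averaged so that each experiment contributes one value per condition.

4. We will calculate the log of the knockdown-to-control fold change within each experiment, then report the mean and its 95% confidence interval on the original scale. The PI comparison will appear alongside these results.

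5. We will read a lower PIP2/PI ratio as less PIP2 per cell, and a higher PIP/PI ratio as PIP accumulation. If the PIP2 interval includes both no change and a 20% loss, the result will be inconclusive. Any follow-up will use roughly 16 × (CV/0.20)² replicates per group for 80% power, where CV is the coefficient of variation of the control ratios.

6. If the interval excludes an important loss despite effective knockdown, we will describe PIP2 as maintained within those limits. We will then examine residual target protein and PIP5Kβ as possible explanations.

This question requires neither a replacement normalizer nor an additional inhibitor experiment.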